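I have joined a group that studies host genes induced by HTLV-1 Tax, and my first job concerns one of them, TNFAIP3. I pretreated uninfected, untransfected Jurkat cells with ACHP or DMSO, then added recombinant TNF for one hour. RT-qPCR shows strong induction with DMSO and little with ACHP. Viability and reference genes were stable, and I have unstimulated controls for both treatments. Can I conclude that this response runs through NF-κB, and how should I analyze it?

Yes, your data support that reading, and the standard analysis will do. Your labmates have an extra concern when Tax is the inducer. In T cells, NF-κB activity can sustain Tax protein, so inhibitors, dominant-negative IκBα and NF-κB-defective mutants may all reduce the amount of Tax while its mRNA barely moves. Laboratories disagree on how general this is, so check Tax by western blot if you later express it, and compare conditions at matched protein levels.

Your present cells contain no Tax. The inducer is TNF that you added yourself, so there is no Tax level to measure or match.

Normalize TNFAIP3 Ct values to your reference genes, then calculate induction against the unstimulated control for each treatment. Compare the resulting ΔΔCt values between DMSO and ACHP across independent experiments, and show the individual replicates. Report that TNF induction of TNFAIP3 is sensitive to IKK2 inhibition, consistent with a requirement for NF-κB. If you want the customary check on drug specificity, dominant-negative IκBα is a suitable second test here.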